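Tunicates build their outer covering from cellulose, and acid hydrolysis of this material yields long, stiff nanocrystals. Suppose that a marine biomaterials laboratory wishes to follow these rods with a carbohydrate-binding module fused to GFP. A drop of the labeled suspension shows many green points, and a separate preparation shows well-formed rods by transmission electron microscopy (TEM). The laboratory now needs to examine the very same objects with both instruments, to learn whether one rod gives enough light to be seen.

The essential step is to embed the rods in about 1% gelatin before either image is taken. Electrons damage the specimen, so fluorescence comes first, and GFP is much brighter while moist. TEM, however, requires a dry grid. As plain water evaporates, it drags rods into clumps and destroys the arrangement just recorded. Gelatin holds them apart and in position, preserves their fluorescence, and leaves them visible in the electron beam.

1. Dilute the nanocrystals to 0.002 mg/mL. Incubate unlabeled material with the GFP fusion at 0.05 mg/mL for 30 minutes at room temperature.
2. Add an equal mass of 2% gelatin, using roughly 50 µL of each liquid. Food-grade gelatin is adequate.
3. Warm at 45 °C for 15 minutes, then cool to room temperature.
4. Place 5 µL on a Formvar/carbon finder grid, wait 2 minutes, and blot.
5. Promptly collect widefield images through a GFP or FITC filter, mapping at 10× and examining spots with a 40×/0.95 air objective. Note the landmarks and avoid the grid bars, which can contribute background.
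6. Allow the grid to dry, then revisit those positions by TEM. Do not wash or stain it, because rewetting may shift the rods.

Accept a match only when the neighboring objects form the same pattern in both images. Light resolves about 200 nm at best, so TEM must decide whether a spot contains one rod. Overlapping spots call for dilution, while weak TEM contrast calls for more thorough blotting. Include a gelatin-only blank. Compare dimensions with a negatively stained grid made without gelatin, and use that grid for sizing, since embedded rods may measure longer.

Support for this procedure is limited and comes from bacterial cellulose, so verify pattern matching across several tunicate fields first. Seeing single rods does not establish what fraction is detected, or whether they would be visible in tissue.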